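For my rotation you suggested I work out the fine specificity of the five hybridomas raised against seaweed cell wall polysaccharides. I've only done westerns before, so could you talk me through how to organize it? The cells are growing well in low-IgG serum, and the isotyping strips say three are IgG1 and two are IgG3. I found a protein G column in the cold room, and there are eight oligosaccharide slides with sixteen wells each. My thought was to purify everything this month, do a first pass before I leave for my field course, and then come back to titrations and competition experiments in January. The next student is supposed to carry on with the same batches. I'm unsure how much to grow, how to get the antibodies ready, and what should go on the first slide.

Start with supernatants and skip purification for now. Mouse IgG3 readily aggregates with acid elution, concentration and freezing, which can distort its apparent specificity.

- Freeze several vials of each hybridoma first. Then grow about 50 mL each, spin, filter, and measure IgG by ELISA.
- Add 0.02% azide and refrigerate enough for January, checking the IgG3s for precipitate before use. Freeze the rest in single-use aliquots for your successor.
- On slide one, run each supernatant neat and at 1:10 and 1:100, with medium alone in well sixteen. Use a secondary that recognizes both subclasses.

In January, repeat one dilution each to check stability, then titrate and compete with the best hits. If anything needs purifying, use fresh protein G, since the old column may carry someone else's antibody, and neutralize immediately. Freezing purified IgG in plain PBS can create false array hits, so measure its concentration, then add 1% BSA or 0.2 M trehalose before freezing. Check a thawed aliquot against unfrozen antibody on the array.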